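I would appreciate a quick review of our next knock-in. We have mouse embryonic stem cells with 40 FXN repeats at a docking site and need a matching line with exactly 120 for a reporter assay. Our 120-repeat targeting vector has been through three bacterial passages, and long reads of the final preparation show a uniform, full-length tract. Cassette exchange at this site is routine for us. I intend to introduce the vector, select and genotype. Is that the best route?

Go ahead with cassette exchange using the vector you have. Lengthening a repeat inside the cells is useful when longer targeting vectors collapse and the desired allele cannot be delivered. For FXN, you would then cut once beside the tract with wild-type Cas9, since a nickase may give nothing, and screen hundreds of colonies for rare gains.

Your final preparation contains a uniform 120-repeat tract, so that obstacle is absent. Expansion by cutting would give you unpredictable lengths and probably a small flanking indel, whereas your donor already has the length you need.

Use the sequenced preparation, then transfect and select as usual. Confirm both junctions and run PCR across the repeat beside donor and parental DNA. Verify length, purity and mosaicism by long reads in several independent clones, and bank them early.

Should a future, longer vector collapse, cutting is a fallback. Reports from different labs are mixed and it may not work everywhere, so check it in a small pilot before depending on it.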